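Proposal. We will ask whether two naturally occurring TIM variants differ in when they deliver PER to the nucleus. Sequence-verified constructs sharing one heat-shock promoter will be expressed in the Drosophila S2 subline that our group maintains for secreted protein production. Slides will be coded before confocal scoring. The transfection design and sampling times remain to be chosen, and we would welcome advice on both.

Review. Subjective scoring is the standard objection to localisation assays, and coding the slides guards against that bias.

My concern is that the cells earned their place by doing something unrelated. A workhorse stock has a history, and whatever it has gained or lost will appear in the data under the experiment's name. In the Bacillus production strain WB800N, remnants of earlier cloning let incoming vectors join the chromosome, so resistant colonies can be wrongly counted as carrying free plasmid.

Your unexamined variable is importin α1, on which TIM depends to bring PER in. Some S2 sublines appear to have too little, so entry is delayed and incomplete. Both variants could then wait at the same bottleneck and be declared equivalent. Nor need that wait reflect the clock, since overexpressing this importin leaves period unchanged in flies.

Please begin with an importin α1 immunoblot, and test PER and your reference TIM with constitutive, full-length importin α1 against empty vector. Two days after transfection, heat-shock at 37°C for 30 minutes, then fix hourly from zero to four hours and again at six and eight. If supplementation brings entry forward or makes it more complete, compare the variants' onsets and plateaus at one fixed importin dose. Run matched wells without it too, since a surplus could conceal a small difference.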